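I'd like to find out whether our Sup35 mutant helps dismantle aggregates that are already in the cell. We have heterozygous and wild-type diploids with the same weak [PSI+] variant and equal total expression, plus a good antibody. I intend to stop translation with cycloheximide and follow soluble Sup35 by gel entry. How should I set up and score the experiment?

Your readout is the content of a pool with traffic in both directions. Opposing flows can cancel, leaving a steady number over a real change. Mice with poorly migrating macrophages, for instance, can have normal numbers in the inflamed abdomen, possibly because the cells are slow both to arrive and to leave.

For you, the inward traffic is release from aggregates, and the outward traffic is their capture of monomer, which carries on in cycloheximide. In weak variants capture wins and soluble protein drops. Extra release may only flatten that drop, so waiting for a rise invites a false negative.

Sample at least five log-phase cultures per strain. Divide each between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104, and resample at about 100 minutes. Measure gel entry after incubation in 2% SDS at 53°C, and calculate after/before ratios. Score the mutant against the wild-type ratio, rather than 1. Require two statistically supported differences: the mutant lies above wild type, and guanidine pulls it back into decline.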